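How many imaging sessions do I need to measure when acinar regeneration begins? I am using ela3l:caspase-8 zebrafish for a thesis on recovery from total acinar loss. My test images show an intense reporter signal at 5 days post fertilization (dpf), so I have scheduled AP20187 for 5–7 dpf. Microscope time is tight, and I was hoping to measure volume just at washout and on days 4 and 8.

You would probably conclude that regeneration starts almost immediately, when you were really watching leftover acinar cells multiply. The tissue is highly proliferative at 5–7 dpf, and several percent of it survives treatment then, presumably because immature cells express the transgene too late.

The biggest improvement is to wait for that proliferation to subside. Use 5 µM AP20187 between 7 and 9 dpf. Expect essentially total loss, a pause of around four days, and acceleration over days 6–8. This window works, though it is not a proven optimum.

Book five sessions, at washout and days 2, 4, 6 and 8, with EdU present for 48 hours before each. Divide every volume by that of equally old controls. Decide whether ablation succeeded on days 2–4, counting reporter-labeled nuclei to exclude debris and confirming with ela3l and trypsin qPCR. If many of those nuclei contain EdU by day 4, begin later instead of raising the concentration.

Also stain for carboxypeptidase A. About half a dozen ela3l-negative cells normally persist in the pancreatic head, and they are the suspected, still untraced, founders of the new tissue.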